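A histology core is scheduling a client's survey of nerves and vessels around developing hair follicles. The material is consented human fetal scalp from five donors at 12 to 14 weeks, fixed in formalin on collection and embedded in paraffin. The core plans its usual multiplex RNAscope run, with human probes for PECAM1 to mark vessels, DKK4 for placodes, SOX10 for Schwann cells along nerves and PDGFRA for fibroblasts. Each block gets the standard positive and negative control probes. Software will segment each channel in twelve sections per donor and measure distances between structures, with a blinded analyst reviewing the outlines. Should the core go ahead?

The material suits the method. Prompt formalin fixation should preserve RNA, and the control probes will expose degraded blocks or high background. Placodes should be present at this age, but finding them rests on one probe, so I want to know which species established it as a marker. PECAM1, SOX10 and PDGFRA are familiar in human tissue, whereas DKK4 is mainly a mouse placode marker.

No general principle predicts whether it carries over. Limited experimental evidence from human fetal skin indicates that DKK4 stays at background in uncultured placodes, even though other WNT targets are expressed there. The reason is unknown. I would therefore expect an empty channel in all five donors despite good housekeeping controls, and that must not be read as an absence of placodes.

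The core should hold the run and put EDAR in that channel. Staining adjacent spare sections for EDAR and DKK4 would expose the difference cheaply, with epidermal thickenings positive for the first and blank for the second. When the survey proceeds, an axonal immunostain should also confirm which SOX10 cells lie along nerves, since pigment cells express that gene too.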